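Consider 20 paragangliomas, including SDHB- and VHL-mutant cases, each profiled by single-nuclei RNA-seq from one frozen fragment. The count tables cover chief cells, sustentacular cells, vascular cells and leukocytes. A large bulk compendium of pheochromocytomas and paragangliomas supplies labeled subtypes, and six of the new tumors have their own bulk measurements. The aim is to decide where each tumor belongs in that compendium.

Build each primary profile by summing raw counts from only the neoplastic nuclei, identified by markers and inferred copy-number changes. The reason follows from how counts arise.

A cell type's contribution equals its abundance in the fragment, times its nuclear recovery, times its counts per nucleus. Its bulk contribution instead depends on its abundance in another fragment and its whole-cell RNA content. Nothing forces these contributions to match.

Let T be the neoplastic profile, N the normal profile, and f the normal share of counts. Pooling gives P = (1 − f)T + fN, so P − T = f(N − T). The displacement grows with f, which can range from almost nothing to well over half, and it points toward references rich in similar normal cells. Selecting neoplastic nuclei brings f near zero.

Provided the subtype is recognizable in T, you can then quantile-normalize, remove platform offsets while protecting genotype, and project into the compendium's fixed embedding. Not every lab finds a benefit, so check whether T or P better matches the six bulk partners.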